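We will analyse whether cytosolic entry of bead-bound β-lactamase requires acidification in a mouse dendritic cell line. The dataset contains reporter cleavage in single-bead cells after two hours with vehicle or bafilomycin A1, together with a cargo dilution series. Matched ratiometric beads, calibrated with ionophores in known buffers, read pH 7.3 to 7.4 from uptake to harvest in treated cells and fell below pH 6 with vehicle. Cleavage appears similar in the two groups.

An inhibitor experiment tests pH dependence only as far as the inhibitor actually changes pH. Unchanged escape is ambiguous when bafilomycin leaves mild acidity or when nobody has measured the compartment. Experience of this varies among laboratories, so each system needs its own check. Here the calibrated readings supply it: treated phagosomes were neutral for the entire assay. The ordinary comparison of drug with vehicle is therefore appropriate, and no additional neutralising agent is needed.

We will gate on live cells with one internal bead and apply the same cleavage threshold to both conditions. For each independent experiment, we will subtract the vehicle percentage from the bafilomycin percentage, then report the mean paired difference and its 95% confidence interval. The dilution series will translate that interval into the largest loss of delivery compatible with the data.

If no reduction is detected, we will conclude that acidification is dispensable for entry of this cargo in these cells, within the stated sensitivity. The pH trace will appear beside the result so that readers can verify neutralisation.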